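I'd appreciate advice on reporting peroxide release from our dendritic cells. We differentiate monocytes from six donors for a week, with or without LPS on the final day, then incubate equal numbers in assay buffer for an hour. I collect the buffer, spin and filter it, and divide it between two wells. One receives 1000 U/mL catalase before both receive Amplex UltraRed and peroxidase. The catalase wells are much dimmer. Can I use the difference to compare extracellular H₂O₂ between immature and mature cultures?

You can use that difference, since this is the usual way to confirm that an Amplex signal comes from H₂O₂.

There would be more to consider if the monocytes had grown in catalase for days. Living cells can adjust to sustained scavenging and show a higher internal oxidant signal while external peroxide declines. In your protocol, the enzyme goes into filtered buffer after collection. No cells are present to respond, so it serves simply as an assay blank.

1. Collect all samples after the same incubation time, record the volumes and viable cell counts, and assay promptly, because peroxide decays.
2. Prepare replicate pairs of wells. Add catalase to one member and an equal volume of buffer to the other, and allow about ten minutes before adding the detection reagents.
3. Make fresh H₂O₂ standards in the same buffer. Also carry buffer that has never contacted cells through the incubation and filtration.
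4. Add Amplex UltraRed and peroxidase, protect the plate from light, and read all wells after the same interval. Confirm that samples lie within the linear range and that catalase brings a peroxide standard down to background.
5. Calculate concentration as (fluorescence without catalase − fluorescence with catalase)/standard curve slope. Correct for any dilution relative to the standards, and subtract the concentration found in the processed buffer control.
6. Spike a spare aliquot from each condition with a known amount of peroxide to check that recovery is similar.
7. Multiply concentration by the collection volume and divide by viable cell number. Average the technical replicates, then compare immature and mature cultures as six donor pairs.

Report the result as catalase-sensitive extracellular H₂O₂ present after one hour. It reflects the balance of release and removal during that hour, and it is suitable for the comparison you want.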